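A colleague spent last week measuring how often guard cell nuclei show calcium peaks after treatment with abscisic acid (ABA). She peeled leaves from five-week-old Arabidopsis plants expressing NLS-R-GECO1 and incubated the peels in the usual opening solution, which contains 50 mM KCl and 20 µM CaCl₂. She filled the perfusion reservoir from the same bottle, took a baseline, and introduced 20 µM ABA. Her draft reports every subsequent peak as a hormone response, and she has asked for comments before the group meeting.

Traces like these arise whenever calcium binds the nuclear sensor and brightens it, whatever caused the calcium to rise. Here there are two possible causes, because 20 µM CaCl₂ can provoke repeated nuclear fluctuations even in 50 mM KCl. These are hard to tell from the irregular peaks that ABA produces. Her counts may therefore be too high, while an active baseline may have made her normalized amplitudes too low.

The essential correction is to repeat the imaging without added calcium. She should still open the stomata for three hours in light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. The reservoir, however, should hold that mixture minus the CaCl₂, with no chelator required. After five minutes of baseline at one frame every ten seconds, she should supply 20 µM ABA in the reservoir solution for 45 minutes. Restoring calcium at that moment would confound the treatment. A final five minutes in 100 mM CaCl₂ will show whether silent nuclei have a functional sensor.

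For analysis, she should average the 30 baseline frames to obtain F₀ and convert each reading to y = (F − F₀)/F₀. A rise and fall of 0.5 or more counts as a peak, provided that this clears her noise. She should also report the area under the curve, adding up (y₁ + y₂)(t₂ − t₁)/2 for successive frames.

Only one laboratory's work with one sensor supports this practice, so her first session should compare the two solutions over the whole recording period, with a vehicle switch in place of ABA. Persistent fluctuations without calcium call for a check on carryover and focus drift. She should also verify that wild-type cells still respond to ABA, and avoid leaving peels waiting without calcium, which could blunt their response.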